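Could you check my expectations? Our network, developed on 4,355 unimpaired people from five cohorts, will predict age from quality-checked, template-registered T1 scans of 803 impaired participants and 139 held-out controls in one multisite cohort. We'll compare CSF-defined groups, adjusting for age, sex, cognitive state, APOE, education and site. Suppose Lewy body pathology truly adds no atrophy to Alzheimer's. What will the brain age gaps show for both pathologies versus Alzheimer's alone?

A brain age network responds to the appearance of the scan. If Lewy pathology adds no structural change, a difference between the groups would need another route, through either the images or the people being compared.

One route is head movement, which can make grey matter look thinner and the brain older. People with Lewy pathology might move more, but quality checking removes the worst scans, and a positive CSF test need not mean a movement disorder. Producing a difference of years would take a marked, systematic imbalance, which is unlikely here.

Another is unequal Alzheimer's severity. CSF positivity does not measure stage, so the group with both pathologies could carry more tau and hence more atrophy. Conversely, if Lewy pathology worsens cognition without atrophy, those participants could reach the same cognitive state with less Alzheimer's damage, making their adjusted gap slightly smaller. Both groups meet the same Alzheimer's criterion, however, and broad cognitive categories constrain severity only loosely. A sizeable bias would require a substantial stage imbalance, which nothing given indicates. Comparing tau levels and fitting the model with and without cognitive state would show how much this matters.

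The expected result is therefore a positive gap in both Alzheimer's groups relative to held-out controls, plausibly a few years as a rough estimate, with an adjusted difference between them near zero. Shared prediction bias should largely cancel after age and site adjustment. A clear excess of several years with both pathologies would be surprising under the stated assumption.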